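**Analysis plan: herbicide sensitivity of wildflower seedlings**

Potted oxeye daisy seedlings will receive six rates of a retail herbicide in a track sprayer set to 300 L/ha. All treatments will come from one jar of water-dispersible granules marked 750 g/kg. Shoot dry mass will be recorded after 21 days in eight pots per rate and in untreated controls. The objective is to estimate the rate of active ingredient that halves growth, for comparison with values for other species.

The endpoint is expressed as active ingredient, yet the only source for the jar's content is its label. Any discrepancy would displace the entire growth curve without widening its confidence interval, and could pass for a species difference. Errors of tens of percent are possible, although their frequency is uncertain, so this jar will be tested.

Before treatment, three representative portions will undergo validated chromatographic assay against a certified standard. Recovery and replicate agreement will be reviewed, and unexpected values repeated. Granule mass in grams will equal 1000 × target rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × assayed content (g/kg)].

Every tank mix will be stirred, sampled at loading and analysed. Departures from expectation will prompt checks for settling, degradation, and mixing or analytical mistakes. Collection discs will be weighed promptly at the start, middle and end of each series.

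Dry mass will be modelled against analysed concentration (g/L) multiplied by observed deposit (L/ha). The rate halving growth will be reported on that scale.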